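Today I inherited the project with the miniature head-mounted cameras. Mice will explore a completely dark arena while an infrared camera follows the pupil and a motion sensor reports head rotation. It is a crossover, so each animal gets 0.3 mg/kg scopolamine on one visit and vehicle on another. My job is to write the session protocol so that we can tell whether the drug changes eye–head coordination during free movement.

Wherever the camera sits, I need a pupil small enough to outline. Pilocarpine is my first thought, but scopolamine will be blocking its target, and carbachol's too. I need to ease the dilator's pull as well, which brimonidine does by cutting noradrenaline release. So I will give brimonidine 0.2%/timolol 0.5% along with pilocarpine on both visits, and at any baseline, leaving the injection as the only treatment that differs. I have only reported experience to go on, so I will first check tracking and alertness under scopolamine in our dark arena.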